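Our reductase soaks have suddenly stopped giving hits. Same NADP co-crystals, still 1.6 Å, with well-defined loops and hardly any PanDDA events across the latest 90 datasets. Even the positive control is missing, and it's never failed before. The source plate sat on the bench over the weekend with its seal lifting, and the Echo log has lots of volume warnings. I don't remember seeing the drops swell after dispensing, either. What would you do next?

I'd retire that source plate and test a fresh one, because the compounds almost certainly never reached the drops. Exposed DMSO absorbs water, changing the volume and acoustic properties of each well and sometimes precipitating the compounds. Small volumes can also dry down. Either would explain the warnings and the missing control.

Start with the Echo transfer report, comparing requested and delivered volumes, particularly for the positive control. Look at the source wells under a microscope, and compare drop images from before and after dispensing if you have them. Then fire a few old wells and some fresh DMSO onto a clear seal at your usual volume.

If only the old wells fail, it's the plate. Replace it from sealed master stocks, since topping up leaves the concentrations unknown. Let the new plate reach room temperature before opening, spin it briefly, and check that the fills are within its working range. If fresh DMSO fails too, check the plate type and fluid calibration, then ask whoever maintains the Echo to look at it. If both dispense, check the destination map and offsets, because the droplets may be landing beside the drops.

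Before repeating the screen, soak three crystals with fresh positive control by Echo and three by hand, matching concentration and time. Binding in both sets means you can go ahead. Binding only by hand means delivery is still at fault, and manual soaks can keep you moving. Only if both fail would I investigate the crystals or soak conditions, starting with any newly made solutions.

Record all 90 compounds as untested and repeat them, along with anything else dispensed from that plate since the weekend. Keep the datasets, as those with confirmed failed transfers make useful unsoaked references, though they won't replace DMSO controls. In future, store plates foil-sealed and dry, and read the exceptions report before harvesting, while there's still time to dispense again.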